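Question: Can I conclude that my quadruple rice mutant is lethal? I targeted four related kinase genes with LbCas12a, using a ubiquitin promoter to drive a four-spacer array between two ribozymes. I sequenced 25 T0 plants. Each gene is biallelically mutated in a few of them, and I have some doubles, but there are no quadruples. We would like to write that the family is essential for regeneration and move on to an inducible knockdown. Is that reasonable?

Best answer: Not yet, because your construct could explain the missing plants. Compact arrays with ribozymes only at the ends can edit weakly in stable rice, despite strong expression and Cas12a's ability to process them. With biallelic hits uncommon at each gene, you could easily get no quadruples even if they were healthy.

Reclone the same spacers so that every crRNA has its own hammerhead and HDV ribozymes. Assemble these units in tandem under maize ubiquitin, with the nuclease in a separate strong Pol II cassette. Do both, as neither is enough alone. That combination can bring four dispensable genes close to complete biallelic editing.

Not every lab sees this ranking, so verify it in your conditions with a parallel construct against four dispensable genes. Raise at least 30 independent lines per construct, sequence every target, and count plants biallelic at all four, keeping monoallelic and chimeric calls separate.

If quadruple nulls appear, the family is not essential for regeneration. If every guide now edits efficiently but survivors always retain an intact or in-frame allele, lethality becomes plausible and the knockdown is worthwhile.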